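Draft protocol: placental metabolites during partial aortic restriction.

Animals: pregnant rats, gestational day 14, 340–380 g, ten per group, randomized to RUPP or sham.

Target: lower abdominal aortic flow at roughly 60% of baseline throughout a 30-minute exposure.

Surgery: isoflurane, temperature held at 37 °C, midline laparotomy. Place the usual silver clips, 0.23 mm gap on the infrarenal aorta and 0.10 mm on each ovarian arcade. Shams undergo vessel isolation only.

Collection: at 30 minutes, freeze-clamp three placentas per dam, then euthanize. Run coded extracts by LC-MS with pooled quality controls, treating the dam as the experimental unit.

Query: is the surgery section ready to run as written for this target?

The target is a particular flow during the first half hour, while the surgery specifies only a gap, so I need to know whether one guarantees the other. The usual RUPP clips are meant to produce hypertension over about five days, commonly in lighter rats. The familiar reduction of roughly 40% refers to perfusion pressure in that model. It doesn't establish that 60% of aortic flow remains immediately after clipping.

The geometry worries me. The infrarenal aorta of a 340 to 380 g dam is well over a millimeter across, and a 0.23 mm gap must accommodate both walls before leaving any lumen. Most of the gap will be tissue, so small differences in wall thickness or placement could separate a trickle from complete occlusion. Survival in chronic RUPP doesn't reassure me, because collateral vessels can enlarge over days. Thirty minutes allows little such adaptation, and the ovarian clips restrict the other main route to the uterus.

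Could anesthesia or sampling matter more? Isoflurane lowers pressure, but both groups receive it, and temperature is controlled. Freeze-clamping before euthanasia limits postmortem changes, and the dam is the right experimental unit. None of that would reveal excessive restriction, though. Severe ischemia would give a clean, convincing lactate and purine breakdown signature for the wrong exposure.

I would not run the surgery as written. I think the fixed clip is likely to leave flow well below 60%, possibly near zero, although I can't predict the value. I would replace it with an adjustable occluder and use a transit-time flow probe on the lower aorta, titrating to 60% of each dam's baseline with the ovarian clips in place and holding that for the full 30 minutes. Shams should carry the same probe and an untightened occluder.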